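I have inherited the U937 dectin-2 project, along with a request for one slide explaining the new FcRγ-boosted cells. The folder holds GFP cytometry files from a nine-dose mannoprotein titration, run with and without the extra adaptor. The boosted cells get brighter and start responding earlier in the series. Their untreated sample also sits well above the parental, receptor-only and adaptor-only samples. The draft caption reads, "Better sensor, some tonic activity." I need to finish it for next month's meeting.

Normally I would subtract the untreated signal as tonic activity and compare fitted curves, but that assumes untreated cells have nothing to bind. These cells are covered in glycans, and dectin-2 recognizes mammalian high-mannose structures. With additional FcRγ, they may well be responding to themselves or their neighbors.

So I need to interrupt binding. I'll set up 25 mM mannose as the competitor, 25 mM galactose as its control, and a flask without added sugar. GFP disappears slowly, which means two days of culture before the 16-hour mock stimulation and readout. If mannose alone dims the cells and spares dectin-1 signaling, I can write "likely self-recognition." The precedent is slim, so I want that result first. I still couldn't call the leftover signal tonic, because blockade and GFP clearance may be incomplete.

"Better sensor" needs checking too. Bright, sensitive cells can carry less information if their responses scatter. I'll compare channel capacity, the mutual information between dose and GFP maximized over dose probabilities, correcting for sample size. Comparing the variance of the dose means with the mean within-dose variance should help explain any change.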